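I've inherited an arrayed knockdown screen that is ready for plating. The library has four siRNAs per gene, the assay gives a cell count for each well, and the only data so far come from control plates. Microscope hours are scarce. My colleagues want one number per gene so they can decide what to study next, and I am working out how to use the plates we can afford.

A rushed ranking would pass off repeatable effects as real gene effects. Each siRNA carries its own off-target bias, which survives any number of repeats. If I exhaust my plates on four singles per gene, I can't afford the new sequences that would expose false leads. One well containing all four can score a gene at least as reproducibly as their separate average.

So I'll make equal-part pools at the dose I'd use for one siRNA, say 20 nM, and do two independent runs. Assuming most genes do little, I'll center log2(count + 1) on each plate's library median, scale by 1.4826 times the corresponding median absolute deviation, and rank the two-run averages. If the runs agree, I'll stop repeating. Every remaining well goes to different siRNAs, plated individually, working down from the top.

Other groups have sometimes found singles better, so I need a local check. I'll screen some genes both ways, equally often, and correlate each version with averaged siRNAs from another company. Only a clear advantage for singles, after bootstrapping over genes, would change my plan.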